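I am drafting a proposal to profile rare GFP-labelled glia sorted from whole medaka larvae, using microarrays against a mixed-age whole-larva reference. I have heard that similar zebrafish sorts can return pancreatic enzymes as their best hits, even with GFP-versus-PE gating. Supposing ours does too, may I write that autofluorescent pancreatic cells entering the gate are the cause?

No, a ranking would not justify that. Pancreatic enzymes can lead zebrafish accessory-cell lists, with real markers a hundred or more places down, and medaka deserves the same suspicion. But autofluorescence is only one candidate, alongside faint reporter expression and carry-over exaggerated by a younger reference.

Sort reporter-negative siblings through your gate. Measure elastase 2 and a glial marker by qPCR in both collections, same-age larvae and your reference. In the proposal, call autofluorescence a possible source, and commit to age matching, searching well below the leaders and locating candidates in intact fish.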